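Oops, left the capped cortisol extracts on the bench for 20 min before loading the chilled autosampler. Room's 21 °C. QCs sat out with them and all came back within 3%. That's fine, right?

Yes, that's fine. Cortisol is stable in extracts for far longer than 20 minutes at 21 °C, and the caps keep evaporation negligible. Your QCs had the same exposure and came back within 3%, so there's no reason to re-extract or reinject. Note the bench time if your lab records it, and report the batch under your usual acceptance criteria.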